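To measure how many bacteria a light-activated coating kills, microbiologists count survivors in the surrounding liquid. Uncoated, roughened plastic looks like a natural blank, but it removes many cells itself, probably by adhesion. Subtracting that loss understates the killing.

Psychologists who induce feelings of detachment often show their control group a nature video. Watching it alone in dim light also produces detachment, so the induction looks weak. In both cases, the control does some of the treatment's work.

**Exercise.**

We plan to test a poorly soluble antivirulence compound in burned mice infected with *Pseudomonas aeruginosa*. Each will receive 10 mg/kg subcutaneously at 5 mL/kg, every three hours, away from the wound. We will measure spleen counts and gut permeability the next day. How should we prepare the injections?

**Solution.** The compound needs a carrier, which becomes the baseline, and a baseline that moves toward the desired outcome shrinks the apparent effect. The carrier corresponds to the plastic or the video, and could make a useful drug look worthless. Those experiments can be repaired by changing the reference. Our carrier also enters the treated mice, so a matched control cannot restore disease that it has already removed.

Choose for biological inactivity before solubility, and avoid the customary 5% DMSO/40% PEG400. PEG400 stops *P. aeruginosa* growing at that strength, and the mixture can lower organ counts and inflammation even from a distant site. Try the required 2 mg/mL in aqueous 10–20% w/v hydroxypropyl-β-cyclodextrin. Check it with growth curves, then against equal-volume saline in infected mice on the full schedule. Accept it only if any shift is small beside the expected drug effect, and keep both controls.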